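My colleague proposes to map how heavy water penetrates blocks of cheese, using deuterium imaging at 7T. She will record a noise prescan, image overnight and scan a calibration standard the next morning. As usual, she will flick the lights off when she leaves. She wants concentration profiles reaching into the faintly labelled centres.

I recommend one change: cut the lighting at its main breaker. Lighting can put noise into deuterium receive channels, and this reduces it, whereas her usual switch probably leaves a residue. The evidence covers just one 7T room and head coil, so repeated noise-only scans in both states would show whether her setup benefits. Have facilities approve the switching and confirm that ventilation, oxygen monitoring, emergency lights and intercom are unaffected. She should then keep the breaker off for the prescan, the overnight run and, for consistency, the morning standard.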